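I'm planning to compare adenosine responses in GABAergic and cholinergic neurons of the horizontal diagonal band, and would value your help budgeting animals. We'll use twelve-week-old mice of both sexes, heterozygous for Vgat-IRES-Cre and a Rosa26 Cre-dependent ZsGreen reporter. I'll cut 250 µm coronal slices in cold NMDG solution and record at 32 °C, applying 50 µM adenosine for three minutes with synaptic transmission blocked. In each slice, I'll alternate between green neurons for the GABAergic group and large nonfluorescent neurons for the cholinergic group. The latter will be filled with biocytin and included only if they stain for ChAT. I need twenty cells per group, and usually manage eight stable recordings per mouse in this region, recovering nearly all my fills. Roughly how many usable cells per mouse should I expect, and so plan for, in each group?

Eight stable recordings, alternated, give you four attempts per group per mouse, so five mice would do if every cell qualified. Lost fills will cost you little, given your recovery. Long recordings can weaken ChAT staining, but that should remove only some cells. The yield depends much more on whether cholinergic neurons in these mice are actually nonfluorescent.

What does it take to turn a cell green? Cre has to remove just one stop cassette, once, and it has all of development plus twelve weeks to do so. After that, ZsGreen is made permanently from the reporter's own promoter, however weak or brief the Vgat expression was. Basal forebrain cholinergic neurons, including those of the diagonal band, widely express the machinery for releasing GABA, Vgat included. I would therefore expect most of them, possibly nearly all, to be green, although labs differ in how much overlap they find in such crosses. Heterozygosity offers little protection, since one copy of each allele is enough.

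Your large dark cells would then be mostly noncholinergic, perhaps glutamatergic, and the ChAT stain would correctly reject them after you had spent the recording time. Even if one in ten passed, twenty cells would take fifty mice, and they would represent an unusual minority that escaped recombination. Meanwhile, some cholinergic neurons would enter your unstained green group, especially if you favour large cells, blurring any difference in adenosine responses.

As designed, expect about three or four usable GABAergic cells per mouse and close to zero cholinergic ones. I am confident about the shortfall, though less so about its exact size. Staining sections from one existing mouse for ChAT and counting the overlap with ZsGreen would settle that before you order animals.

I would take the cholinergic group from ChAT-IRES-Cre reporter mice and keep your present line for the GABAergic group, filling those cells too and excluding any that are ChAT positive. With all eight recordings going to one group, about six usable cells per mouse is reasonable. Budget four mice per line, two of each sex, plus the one for histology.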